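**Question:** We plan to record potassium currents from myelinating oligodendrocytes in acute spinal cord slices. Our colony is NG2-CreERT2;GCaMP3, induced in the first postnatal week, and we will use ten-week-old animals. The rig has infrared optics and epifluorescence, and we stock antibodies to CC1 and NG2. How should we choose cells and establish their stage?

**Best answer:** Your labels would all identify the cells by proxy, in a tissue where you haven't established what else they pick out. Proxies are often shared between populations, so the group you name can fill up with strangers. Smooth muscle actin, for instance, marks activated fibroblasts in injured mammalian hearts. In surgically injured zebrafish hearts with regeneration blocked by a drug, the extra cells that carry it lack a fibroblast reporter.

Your strangers would be premyelinating oligodendrocytes, which are already CC1+/NG2− with linear current–voltage curves. You could end up publishing their currents as those of myelinating cells.

In this line's cortex, GCaMP3 grows faint with maturation, so visible cells with that profile are most likely still differentiating, even three months after induction. In spinal cord that is only a suspicion, so run a pilot. Fill green cells with biocytin, stain for myelin basic protein (MBP), and look for processes continuous with positive sheaths. Also amplify fixed sections with anti-GFP. If myelinating cells appear only after amplification, live selection is probably missing them. In that case, choose cells with a reporter verified to stay bright at maturity, and confirm each by its sheaths.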